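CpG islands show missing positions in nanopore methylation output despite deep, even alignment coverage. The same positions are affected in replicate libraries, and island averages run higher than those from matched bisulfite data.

The likeliest cause is confidence filtering. Some sites in dense CpG contexts, apparently mostly unmethylated ones, can get uncertain calls in nearly every read. Discarding those would explain both the reproducible gaps and the inflated averages.

1. Test the filter by rerunning a few islands with `modkit pileup --no-filtering`. If positions return and averages fall towards bisulfite, choose a lower explicit threshold, starting around `--filter-threshold C:0.7`, or try another caller. Validate it on methylated and unmethylated regions, then use it for all samples. Check recovered sites and those with many failed calls separately, as they may be less accurate.

2. If the positions are in the raw bedMethyl but missing downstream, check whether your script drops 0% rows or treats zero as missing. Filter on valid coverage instead.

3. If they stay missing without filtering, inspect the deletion, different-base and no-call counts (columns 15, 17 and 18) and view the reads in IGV. Systematic basecalling errors call for re-basecalling from POD5 with current super-accuracy and methylation models, while real variants that destroy the CpG should be masked.

Compare platforms using only CpGs covered by both, with strands combined and identical weighting, because losing an unmethylated island core leaves its more methylated edges dominating the mean. Combine 5mC and 5hmC for this comparison, as bisulfite does. Shared sites hide the dropout, so also check whether the missing ones are unmethylated in bisulfite.

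If gaps persist, report averages over the shared sites alongside the fraction of island CpGs measured, counting filter losses separately from low coverage. More depth is unlikely to fill the gaps.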